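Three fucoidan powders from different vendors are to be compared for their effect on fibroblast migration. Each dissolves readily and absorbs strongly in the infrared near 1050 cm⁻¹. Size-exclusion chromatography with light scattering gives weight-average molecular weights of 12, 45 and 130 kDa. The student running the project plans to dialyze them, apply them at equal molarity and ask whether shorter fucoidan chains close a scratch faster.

Confirm fucose and sulfate in every lot before dialyzing or dosing. The reason lies in how the signals arise. Scattering responds to large species of any composition, and absorption near 1050 cm⁻¹ comes from carbon–oxygen bonds that mannitol also has. Both can therefore appear without fucoidan. A sulfated fucose polymer, however, must release fucose and contain sulfur. So quantify fucose per gram by chromatography after acid hydrolysis, measure sulfur by combustion, and look for sulfate at 1210–1260 cm⁻¹. Replace any powder lacking either component, because dialysis cannot recover an absent polymer.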